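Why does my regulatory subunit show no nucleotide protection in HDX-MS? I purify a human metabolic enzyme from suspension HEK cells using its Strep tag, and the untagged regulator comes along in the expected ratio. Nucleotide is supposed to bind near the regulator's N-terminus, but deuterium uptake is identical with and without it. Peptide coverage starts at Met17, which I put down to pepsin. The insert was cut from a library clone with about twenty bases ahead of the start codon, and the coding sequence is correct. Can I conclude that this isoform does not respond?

Reclone without those upstream bases, and compare your protein with an intentional Met17 start before concluding anything. A short cloning remnant can make a truncated subunit the main product. It may bind its partner perfectly well while lacking the nucleotide response. Your purification selects for the enzyme's tag, and a coverage gap cannot distinguish poorly recovered peptides from absent residues.

1. List the early in-frame methionines and allow 0.11 kDa per residue lost. Starting at Met17 removes sixteen residues, or about 1.8 kDa.
2. Use a different restriction site, or amplify with a forward primer consisting only of a clamp, the cloning site, a Kozak element and the start of the coding region.
3. Keep the native second residue. Swapping it for alanine to improve the Kozak context can itself damage regulation. Avoid an N-terminal tag too, because that end is what you are studying.
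4. Build the Met17 control, and sequence both plasmids from the promoter through the downstream junction.
5. Purify both complexes and run them next to your current batch on a gel that separates 1–2 kDa differences. You want one band above the control. A doublet or a band level with the control suggests truncation. Do not assume the darkest band is full length. Use intact mass or N-terminal sequencing if unsure.
6. Measure specific activity and nucleotide dose response for the enzyme alone, with intact regulator, and with truncated regulator. If your supposedly intact complex acts like both controls, investigate the construct before booking more exchange time.

The evidence behind this advice is narrow. Downstream initiation is a plausible explanation that has not been shown directly, and plenty of leaders cause no trouble, whatever their length. These comparisons will tell you what is in your own tube. If verified full-length material still shows no response, your negative result becomes worth reporting.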